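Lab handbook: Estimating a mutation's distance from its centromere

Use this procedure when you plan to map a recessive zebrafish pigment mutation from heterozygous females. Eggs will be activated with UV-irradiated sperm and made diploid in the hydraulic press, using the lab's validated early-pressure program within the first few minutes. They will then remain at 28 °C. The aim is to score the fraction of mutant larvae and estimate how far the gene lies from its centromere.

These larvae arise when pressure blocks the second meiotic division, so the egg retains chromatids that would have left in the second polar body. Without a crossover between gene and centromere, the larva is homozygous. A single crossover makes it heterozygous. The mutant fraction therefore falls with distance.

A different timing issue arises when heat is used to double the genome at first mitosis. There, selected embryos fare better after two minutes at 42 °C starting at 18 minutes, and it is worth checking whether this improves yield per egg. This procedure uses no heat and acts on meiosis, which is over well before 18 minutes. The standard schedule applies.

1. Prepare the press before collecting eggs, because there is little time between activation and treatment.
2. Activate the eggs with irradiated sperm and start the timer as water is added. The sperm triggers development without contributing a functional genome.
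3. Set aside a small unpressed portion. These should develop as typical short-bodied haploids, and normal diploids among them warn of incomplete sperm inactivation.
4. Run the validated early-pressure program on the rest. Be punctual, since pressure cannot recover a polar body that has already left.
5. Rear at 28 °C and remove dead or haploid-looking embryos. Haploids show the mutation half the time wherever it lies, so they would distort the estimate.
6. Score pigment in the diploids and calculate m, the number of mutants divided by the number scored. The two homozygous classes should be equally common, making the heterozygous fraction 1 − 2m.
7. Estimate distance as 50 × (1 − 2m) centimorgans. Multiple crossovers make this an underestimate for distant genes.

If the unpressed controls are all haploid, accept the clutch and calculate the distance, leaving the pressure schedule unchanged.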